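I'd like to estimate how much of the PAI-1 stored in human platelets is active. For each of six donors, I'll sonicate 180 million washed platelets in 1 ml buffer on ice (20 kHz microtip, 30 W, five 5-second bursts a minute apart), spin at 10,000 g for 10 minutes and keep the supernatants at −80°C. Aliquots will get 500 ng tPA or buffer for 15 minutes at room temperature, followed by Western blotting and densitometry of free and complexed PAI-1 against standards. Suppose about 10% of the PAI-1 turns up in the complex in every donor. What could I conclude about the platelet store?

If I imagine this result being wrong despite clean standards, buffer controls and agreement among six donors, I have to look at something done to every sample before tPA arrived. The blot only reports what could still form a complex at that moment.

Could tPA have been limiting? At roughly 1 ng of PAI-1 per million platelets, the whole lysate holds around 200 ng, so 500 ng of tPA is an excess, especially for an aliquot. The reaction is fast enough for 15 minutes to suffice.

That leaves preparation. Active PAI-1 is metastable and readily becomes latent or otherwise non-inhibitory, while still appearing as free PAI-1 on a blot. Spontaneous decay takes hours at 37°C and would be small on ice. However, 30 W for 25 seconds is nominally up to 750 J into one millilitre. Cooling intervals limit bulk heating, but they do not prevent cavitation, local heating or damage at bubble surfaces, and freezing and thawing may add further loss. A store that was half active would need to lose four-fifths of its activity to read 10%. For this protein under such harsh treatment, I find that quite plausible, and identical handling would make the loss look reproducible.

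I could conclude only that about 10% survives as active inhibitor, which is a lower bound and probably a substantial underestimate of the store. I would lyse fresh platelets gently with excess tPA already present, trapping active PAI-1 as it emerges, and compare this with the sonicated preparation from the same donors. Spiking active PAI-1 in before sonication would test the loss directly.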